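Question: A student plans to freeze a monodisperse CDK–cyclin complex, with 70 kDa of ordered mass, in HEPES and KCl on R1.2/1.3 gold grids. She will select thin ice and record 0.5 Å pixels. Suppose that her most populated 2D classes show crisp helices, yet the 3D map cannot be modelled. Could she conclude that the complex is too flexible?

Model answer: A reconstruction needs many viewing directions, and nothing in this plan ensures them. Particles confined to a film may mostly present one face, probably through adhesion to the air–water interface. That view averages beautifully, while the map smears along it.

Small CDK–cyclin complexes can be severely biased in this way. A rigid complex could thus give exactly this outcome, and blaming flexibility could end a workable project.

She should inspect the angular distribution and, if it is narrow, change the sample, because tilting only partly helps. She should freeze 0.4 mg/mL protein with 200 µM of the lysine-rich, cyclin B1-like additive peptide, beside a peptide-free control. Limited evidence shows that this can permit maps near 2.3 Å. She should then refine at least 500 movies in 3D, and commit to a full collection only with broad coverage and unstreaked density.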